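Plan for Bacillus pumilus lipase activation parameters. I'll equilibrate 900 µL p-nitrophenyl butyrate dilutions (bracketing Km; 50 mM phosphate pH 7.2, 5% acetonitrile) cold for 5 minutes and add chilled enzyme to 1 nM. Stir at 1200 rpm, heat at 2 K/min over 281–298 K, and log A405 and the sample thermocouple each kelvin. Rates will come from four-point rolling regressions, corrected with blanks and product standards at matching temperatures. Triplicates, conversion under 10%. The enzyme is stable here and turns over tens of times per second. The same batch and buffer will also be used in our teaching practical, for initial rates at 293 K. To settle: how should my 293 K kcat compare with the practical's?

A temperature ramp gives a series of steady-state rates provided the enzyme adjusts much faster than the temperature changes. At tens of turnovers per second, the catalytic cycle settles in roughly a tenth of a second or less, whereas each kelvin takes 30 seconds. The sample warms by only a few thousandths of a kelvin during that adjustment, so kinetic lag is negligible. The liquid may trail the heating block, but vigorous stirring keeps 900 µL nearly uniform and the thermocouple records the sample itself.

Each four-point regression spans 3 K, over which the rate changes smoothly, so assigning the slope to the window's midpoint introduces well under 1% error for a typical activation energy. Matched blanks and standards account for spontaneous hydrolysis and changing p-nitrophenol ionisation, and low conversion keeps the rates close to initial rates.

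My 293 K kcat should therefore agree with the practical's within experimental error, given the same batch and buffer. I can compare the two directly, with no correction for the ramp.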